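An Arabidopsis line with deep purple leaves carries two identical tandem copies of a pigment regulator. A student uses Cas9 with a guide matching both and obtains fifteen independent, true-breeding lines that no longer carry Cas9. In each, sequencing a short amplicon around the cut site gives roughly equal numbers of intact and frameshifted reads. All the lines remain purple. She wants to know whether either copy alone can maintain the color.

Question 1: Do fifteen purple lines establish redundancy?

No. Recovered edits can be heavily skewed between identical copies, so the copy driving the color might be intact in every line.

Question 2: What should she do first?

She should amplify each copy separately, anchoring primers in unique flanking DNA or across the junction, confirm that the duplication persists, and sequence both products.

Question 3: What if one copy was never edited?

Its role remains untested. Reporters comparing the copies' upstream regions could implicate it, but showing necessity requires disrupting it, perhaps through position-specific targeting.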